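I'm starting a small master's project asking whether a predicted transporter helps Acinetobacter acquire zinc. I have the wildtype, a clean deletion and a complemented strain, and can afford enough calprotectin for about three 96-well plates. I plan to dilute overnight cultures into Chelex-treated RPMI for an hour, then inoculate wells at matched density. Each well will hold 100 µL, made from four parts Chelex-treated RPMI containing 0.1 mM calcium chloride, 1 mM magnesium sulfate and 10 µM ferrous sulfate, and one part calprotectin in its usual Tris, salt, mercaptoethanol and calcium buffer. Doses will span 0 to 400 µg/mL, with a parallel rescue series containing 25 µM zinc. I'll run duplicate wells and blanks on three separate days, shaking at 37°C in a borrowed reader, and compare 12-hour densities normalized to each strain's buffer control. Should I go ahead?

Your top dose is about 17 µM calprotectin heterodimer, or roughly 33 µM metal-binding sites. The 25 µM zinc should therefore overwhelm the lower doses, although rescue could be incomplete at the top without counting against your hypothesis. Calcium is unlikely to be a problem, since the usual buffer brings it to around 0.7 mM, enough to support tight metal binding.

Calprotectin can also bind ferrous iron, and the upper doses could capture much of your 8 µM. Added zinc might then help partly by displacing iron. All three strains face such side effects, but does a shared shortage cancel out of the comparison? It may not, because if another nutrient caps growth, better zinc uptake gains the wildtype little. Iron is at least put back after Chelex. Manganese is not, and calprotectin sequesters that too. You therefore risk three similarly poor curves and a false conclusion that the gene does nothing. Recovery with zinc would not warn you, since saturating the protein also frees manganese.

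Change the base medium to give 25 µM manganese chloride in the wells, which exceeds the one manganese site per heterodimer even at your highest dose. Leave zinc out of the main series. A zinc uptake mutant should then lag behind the wildtype and recover with zinc or complementation.

This does not work equally well in every laboratory, so test it on your first plate, using a shortened dose range with and without manganese. Confirm from the raw buffer controls that each strain grows in the supplemented medium before normalizing.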